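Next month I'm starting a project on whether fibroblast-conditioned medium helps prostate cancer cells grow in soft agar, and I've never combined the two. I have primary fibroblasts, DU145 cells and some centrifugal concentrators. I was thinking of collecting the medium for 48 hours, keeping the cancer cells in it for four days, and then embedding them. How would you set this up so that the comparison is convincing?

I'd keep your 48-hour collection, but test exposure during agar growth too, since pretreatment alone only detects effects that persist after withdrawal.

1. Wash early-passage fibroblasts at 70 to 80% confluence and condition serum-free medium for 48 hours. Incubate cell-free medium alongside as your control.
2. Spin out debris, filter at 0.22 µm and concentrate both media tenfold with pre-rinsed 3 kDa concentrators. Normalise to fibroblast number and freeze single-use aliquots at −80°C.
3. Dilute the concentrates tenfold into fresh medium with identical serum, so nutrient depletion can't confound the result. Pilot 2, 5 and 10% serum, since rich medium can mask a benefit.
4. Pretreat DU145 for four days in conditioned or control medium, keeping them subconfluent. Split each into both media in agar, giving four groups. If you pretreat in reduced serum, also embed untreated cells kept in 10%. Days in low serum may suppress colony formation even in full-serum agar, so an apparent gain could just be preserved ability. This is uncertain for DU145, so drop the extra group if both controls match in your pilot.
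5. Embed 5,000 viable single cells per well in six-well plates, using 0.35% agar over a 0.6% base. Check for clumps on day 0, and feed twice weekly with the matching medium.
6. At two to three weeks, score number and size blind, with a preset cutoff such as 50 µm. Run triplicates with three independent collections, ideally from different donors.

Concentrated DU145-conditioned medium makes a good test of fibroblast specificity. If you see nothing, try unconcentrated medium mixed 1:1 with fresh, because concentrators lose small factors.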